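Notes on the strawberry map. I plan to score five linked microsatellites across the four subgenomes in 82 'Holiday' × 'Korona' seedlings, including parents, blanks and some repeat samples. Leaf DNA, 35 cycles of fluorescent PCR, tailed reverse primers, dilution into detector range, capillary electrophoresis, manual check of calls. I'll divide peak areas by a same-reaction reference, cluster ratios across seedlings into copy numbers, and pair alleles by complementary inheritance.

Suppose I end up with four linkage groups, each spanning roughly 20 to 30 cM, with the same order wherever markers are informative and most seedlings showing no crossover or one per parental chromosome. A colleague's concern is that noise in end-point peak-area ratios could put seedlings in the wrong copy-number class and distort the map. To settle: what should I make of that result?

Peak areas after 35 cycles are only semi-quantitative, so the question is whether they are good enough to separate the classes. Alleles at one microsatellite share primers and a tube, and dividing by a same-reaction reference cancels most differences in template, yield and injection. Consistent amplification bias is absorbed by clustering each allele across seedlings. The usual distinctions are absent versus present, or one copy versus two, which is a twofold step. Higher doses lie closer together, but overlap would show in the clusters and repeats.

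What would wrong calls do to the map? A miscall at an internal marker usually makes a seedling appear to switch parental chromosome and immediately switch back. Over 20 to 30 cM, real double crossovers should be rare, at roughly a few percent of chromosomes or less. Frequent miscalls would therefore give many isolated double crossovers, stretch the groups, and break the complementary inheritance used to pair alleles. Random noise would also have no reason to produce the same marker order in separate subgenomes.

The supposed result looks like ordinary meiosis. At these lengths I expect roughly three quarters of transmitted chromosomes to have no crossover and most of the rest to have one. An occasional miscall could remain, especially at an end marker, where it would resemble a single crossover. Each would add roughly 1 cM to a parental map, which is small beside the sampling uncertainty of about 5 cM over such a span with 82 seedlings.

Ratio noise large enough to distort the map would not have left this pattern. I should accept the copy-number calls as reliable and read the result as four homoeologous linkage groups, with conserved order wherever the markers are informative and approximate lengths of 20 to 30 cM.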